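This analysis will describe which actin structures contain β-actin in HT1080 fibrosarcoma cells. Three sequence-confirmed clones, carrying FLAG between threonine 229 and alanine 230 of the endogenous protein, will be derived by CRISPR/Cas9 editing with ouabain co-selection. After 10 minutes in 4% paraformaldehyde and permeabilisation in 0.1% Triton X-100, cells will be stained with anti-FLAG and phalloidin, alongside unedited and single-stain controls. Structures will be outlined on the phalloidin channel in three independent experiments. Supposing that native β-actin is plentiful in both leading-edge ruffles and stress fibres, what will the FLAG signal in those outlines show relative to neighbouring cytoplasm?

Epitope staining works best when the tag hangs from a free end of a soluble protein, where it disturbs nothing and an antibody can reach it. Actin is more demanding, because much of its surface contacts other subunits or binding proteins, and even its termini matter for processing and function. So the first question is whether your insertion keeps tagged actin out of filaments.

Residues 229 and 230 lie on an exposed part of subdomain 4, away from the nucleotide cleft and outside the main contacts between subunits. Eight hydrophilic residues there should project into solvent, and expression from the endogenous locus avoids flooding the monomer pool. A modest loss of incorporation is possible, but it would only reduce contrast. Filaments in ruffles and stress fibres are so concentrated that erasing the enrichment would take near-exclusion from the polymer, which is unlikely for a short tag at this position.

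The second question is whether the antibody can reach the epitope in a fixed, decorated filament. FLAG contains lysines that formaldehyde can modify, and tropomyosin, myosin and crosslinkers crowd stress fibres. However, FLAG routinely survives ten minutes of fixation, and an outward-facing tag repeated along each filament needs only partial labelling to stand out. Dense bundles may stain somewhat less than their phalloidin intensity predicts, but they should remain clearly visible.

I expect FLAG to be enriched over neighbouring cytoplasm in both leading-edge ruffles and stress fibres in all three clones, closely following phalloidin, with only background in unedited cells. There will also be some diffuse FLAG signal, since the antibody sees monomeric actin and phalloidin does not. Your plan supports concluding that both structures contain β-actin, although the FLAG-to-phalloidin ratio will not give its exact share of the actin in each.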